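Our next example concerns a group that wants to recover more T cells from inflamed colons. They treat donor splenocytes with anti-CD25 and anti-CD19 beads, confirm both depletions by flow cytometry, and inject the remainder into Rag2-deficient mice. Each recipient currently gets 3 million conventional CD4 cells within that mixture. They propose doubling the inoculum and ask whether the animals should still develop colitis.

They should go ahead and expect colitis, piloting the new dose with routine monitoring and histology. You do have to worry about doubling when the inoculum retains its B cells. In that case, around 6 million conventional CD4 cells, helped by B cells and residual CD25−Foxp3+ cells, can regenerate enough regulatory T cells to keep the colon healthy. But protection takes all three components, and the anti-CD19 beads have removed one. Rag2-deficient hosts cannot supply B cells themselves, so the ordinary expectation of disease holds.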